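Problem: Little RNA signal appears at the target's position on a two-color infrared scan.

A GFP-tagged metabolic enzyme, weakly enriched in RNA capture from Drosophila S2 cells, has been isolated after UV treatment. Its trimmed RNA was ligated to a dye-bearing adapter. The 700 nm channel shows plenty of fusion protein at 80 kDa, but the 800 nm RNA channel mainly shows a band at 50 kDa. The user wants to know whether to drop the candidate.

Overlay both channels along the whole lane, increasing tag sensitivity to reveal faint species. The apparent contaminant may be a minor RNA-binding form of the target. For each match that passes untagged and no-UV controls, divide background-subtracted RNA fluorescence by that band's unsaturated tag fluorescence. Claim a subpopulation only after excluding cleavage in the extract, particularly for smaller species: vary lysate holding time, add protease inhibitors or tag the opposite end. A band's presence in unirradiated samples cannot settle this. Signal also depends on ligation efficiency, so the dark 80 kDa position does not exclude binding.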